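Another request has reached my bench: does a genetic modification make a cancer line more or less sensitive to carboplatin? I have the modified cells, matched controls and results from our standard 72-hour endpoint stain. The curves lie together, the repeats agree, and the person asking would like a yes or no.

I can't say no yet. Carboplatin acts slowly, and my stain may be counting dying cells as survivors, which could conceal resistance of an order of magnitude. Agreement among repeats won't expose that, nor would success with a different drug. I'll run 120 hours beside 72, three times independently, with lower doses included and room for untreated cells to grow. Then I'll compare modified-to-control IC50 ratios. The precedent is slim, so my plates must decide. Meanwhile, my answer is that nothing was detected at 72 hours and longer exposures remain untested.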